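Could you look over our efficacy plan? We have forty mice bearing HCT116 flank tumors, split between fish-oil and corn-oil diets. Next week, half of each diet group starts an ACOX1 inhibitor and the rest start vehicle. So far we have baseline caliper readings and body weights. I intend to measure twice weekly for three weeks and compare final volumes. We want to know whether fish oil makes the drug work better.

Comparing final volumes is standard, but it treats everything inside a tumor as living cancer. On fish oil, an ACOX1 inhibitor can remove cancer cells without shrinkage, apparently because fluid, dead tissue and perhaps stroma fill the space. You could miss the very diet dependence you are seeking.

Declare viable cancer burden your primary endpoint now, and proceed as follows.

1. Use calipers to randomize, follow growth and enforce humane limits. Harvest every arm after the same treatment duration, even if the curves coincide.
2. Photograph and weigh each tumor, halve it, drain it in a standard way and weigh it again. Record the loss as fluid.
3. Gently fix and paraffin-embed full cross-sections, then cut three or more evenly spaced levels.
4. Stain for pan-keratin, vimentin and nuclei. Map necrosis on neighboring H&E slides.
5. Scan each section completely and analyze coded images with fixed thresholds. This matters most, since choosing well-preserved fields skips the places where the drug worked.
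6. Accept only keratin-positive cells with intact nuclei outside necrosis, because debris also stains. Omit skin, and tally vimentin-positive, keratin-negative stroma separately.
7. Divide the accepted area by all tissue area, counting necrosis and stroma but leaving out tears and emptied cavities. Multiply this fraction by drained weight for one burden per mouse, and report both factors.
8. Compare inhibitor with vehicle within each diet. Then fit log burden against diet, drug and their interaction. The interaction answers your question.
9. Check the software against hand annotations in all four arms, and log tissue loss by arm. Torn sections may come from your best responders.

Support for this effect is still slim, particularly for the stromal part, and its size is unknown. If volume and burden disagree, see whether your fluid, necrosis and stroma measurements account for the difference.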